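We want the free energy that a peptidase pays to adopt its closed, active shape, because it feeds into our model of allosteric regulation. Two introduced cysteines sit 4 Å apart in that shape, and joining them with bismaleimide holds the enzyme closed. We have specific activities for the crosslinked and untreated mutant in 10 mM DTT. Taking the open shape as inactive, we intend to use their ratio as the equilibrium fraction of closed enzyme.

Let closed molecules have activity L, and let free molecules be closed with probability p. Then ΔG = RT ln[(1 − p)/p].

However, cysteines this close can spontaneously form a disulfide, locking a fraction f even in 10 mM DTT. If both locks work equally and activities add, untreated activity is

U = L[f + (1 − f)p].

Thus L/U cannot exceed 1/f, and U/L overestimates p. With f = 0.5, closure appears to cost nothing, however small p is. You should expect substantial f and must drive it toward zero.

Reduction lowers f but leaves bismaleimide intact. Therefore titrate fresh DTT at 0, 10, 25, 50, 100 and 150 mM against both samples, including wild type to reveal general inhibition. Obtain L from protein reduced, desalted and immediately crosslinked. Find the lowest concentration and incubation time at which U/L reaches a low plateau, keeping that DTT present during measurement. Use the plateau as p.

Evidence for such persistence comes from one helicase, so verify reduction by acid quenching, denaturing alkylation and mass spectrometry before calculating ΔG.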